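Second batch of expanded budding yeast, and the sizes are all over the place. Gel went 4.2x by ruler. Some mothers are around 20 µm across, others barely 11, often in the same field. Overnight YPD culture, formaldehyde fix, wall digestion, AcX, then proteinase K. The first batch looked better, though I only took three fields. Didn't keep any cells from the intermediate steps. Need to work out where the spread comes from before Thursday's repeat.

My best bet is uneven wall digestion. An overnight YPD culture is usually past log phase, when walls become tougher and digest unevenly. At 4.2x, a 5 µm mother should reach 21 µm, so your large cells look right and the 11 µm ones are probably restrained. Having both in one field argues against a gel problem.

If you still have the gel, stain pieces with calcofluor and a DNA dye, re-expand, and compare large and small cells:

- Wall outlines mainly on small cells indicate incomplete digestion, which needs younger cells or more enzyme.
- Small, distorted cells without outlines suggest insufficient proteolysis, although calcofluor can miss residual glucan. Use proteinase K at 8 U/mL overnight.
- Small, smooth, unbudded cells with well expanded nuclei may simply be daughters, so compare only budded mothers.

For Thursday, dilute the overnight and allow at least two doublings to OD600 0.4 to 0.6. Fix for 15 to 20 minutes, then digest aliquots for 15, 30 and 60 minutes in sorbitol buffer with 10 mM DTT. Embed all three, checking first for loss of refractility under phase contrast.

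Save fixed and digested cells for baseline widths, and measure about 100 mothers per gel. Three fields could easily have hidden the same spread in your first batch.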